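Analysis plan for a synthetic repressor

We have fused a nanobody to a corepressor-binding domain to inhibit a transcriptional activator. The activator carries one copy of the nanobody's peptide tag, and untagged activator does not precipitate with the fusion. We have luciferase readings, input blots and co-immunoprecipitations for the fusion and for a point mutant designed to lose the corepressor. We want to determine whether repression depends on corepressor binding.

Retention of target binding will be judged with the full-length tagged activator. That control can mislead when an inhibitor has several attachment points on its target, because an intact one can conceal a broken one. Here attachment depends on a single tag, so the standard comparison is sufficient.

1. We will normalize luciferase to the transfection control and express it relative to empty vector.
2. We will confirm comparable expression of the two fusions and of the activator.
3. We will subtract background from the activator and corepressor bands, then divide each by the recovered fusion signal.
4. We will compare mutant with wild type within each independent transfection.

If the mutant loses repression and corepressor binding but retains the activator, we will conclude that the data support corepressor-dependent inhibition. If expression or activator recovery also falls, we will leave the cause unresolved. Band intensities will be treated as evidence of association, with no claim about affinity.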